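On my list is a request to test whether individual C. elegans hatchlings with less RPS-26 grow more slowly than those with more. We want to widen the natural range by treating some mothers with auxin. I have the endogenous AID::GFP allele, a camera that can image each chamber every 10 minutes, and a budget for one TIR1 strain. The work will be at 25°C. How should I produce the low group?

The intervention happens in one animal and the measurement in its descendant, with plenty of development in between. Across a gap like that, knowing where a tool is expressed doesn't tell me what difference will remain at the end. If none remains, applying more may achieve nothing.

For me, that means "germline TIR1" isn't a sufficient specification. If I bought *gld-1p*, hatchling RPS-26 would be unchanged even after 1 mM auxin. My low group would just be more controls, and the narrow range could conceal a real relationship. Fresh synthesis in maturing oocytes might explain the failure, but that's conjecture, so I have to go by what works for this protein.

The purchase matters more than the dose, then. I'll order *sun-1p::TIR1*, which operates in the germline and early embryo, and make it homozygous with the tag. Mothers will go onto 250 µM auxin at L4 for 24 hours, and their embryos into auxin-free chambers with food. I'll check for a drop of about 12% in fluorescence per area at hatching before adjusting concentration. Then I'll plot each larva's early fluorescence against its growth rate at 2.5-6 hours, while the slowdown is still visible and before levels recover during L1.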